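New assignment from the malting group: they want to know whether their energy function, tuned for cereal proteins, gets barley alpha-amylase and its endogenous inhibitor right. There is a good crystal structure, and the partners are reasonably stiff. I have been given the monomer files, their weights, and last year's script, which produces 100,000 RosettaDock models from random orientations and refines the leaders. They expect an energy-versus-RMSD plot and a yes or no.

Ordinarily I'd run that script and overlay relaxed natives, but this could award a yes to a faulty function. Each short trajectory explores only its neighbourhood, so a wrong basin deeper than the native might never appear. Splitting the output in half wouldn't reveal an omission common to both halves.

So my effort goes into finding rivals before refinement. I'll use rigid-body replica exchange at low resolution, with a loose tether and three temperatures chosen by a pilot scan. The coldest should be mostly bound and the hottest mostly free, with about a quarter of swaps accepted. I want four random starts of five million steps each, swapping and saving every 1,000, with contact rewards capped at −10 in two.

Coarse rankings are unreliable, so I'll refine everything except the hottest level and interchain scores above +10. The same monomers in the crystal placement get 1,000 matching refinements.

A clearly deeper false funnel means no. Converged runs with repeated rebinding and a clearly lowest native mean a provisional yes. Otherwise, I'll answer that it's inconclusive.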